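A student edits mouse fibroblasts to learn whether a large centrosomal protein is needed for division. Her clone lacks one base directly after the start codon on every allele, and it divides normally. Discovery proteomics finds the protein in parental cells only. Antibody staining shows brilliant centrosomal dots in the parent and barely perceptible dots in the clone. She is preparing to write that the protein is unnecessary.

Why does the edit's position matter? Frameshifts beside the start can leave up to approximately 10% of normal protein, probably through later initiation, even past numerous out-of-frame ATGs. That might sustain division, although the percentage reflects only one protein.

Does the proteomics exclude this? No, scarce proteins often yield no identified peptides while remaining visible to antibodies.

What would decide it? She should stain parent, clone and an independent, verified transcript-free deletion together. Dots present in the clone but absent from the deletion indicate surviving protein. Until then, she must treat them as potentially genuine.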